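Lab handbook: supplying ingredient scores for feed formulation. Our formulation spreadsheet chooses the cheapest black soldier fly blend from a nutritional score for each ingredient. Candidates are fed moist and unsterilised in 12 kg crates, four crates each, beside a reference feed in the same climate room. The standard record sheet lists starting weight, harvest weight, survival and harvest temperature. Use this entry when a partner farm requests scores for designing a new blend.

Dividing harvest weight by the reference weight is customary, but it folds each ingredient's self-heating into its nutritional score.

1. Probe every crate's core at least daily from setup, because feeds over 20 °C apart midway can finish level.
2. Overlay the curves before scoring, since only similar histories make heat an unlikely explanation.
3. Where curves diverge, rerun with and without cooling at equal ration, moisture and density. Score from cooled crates with matching curves, because blends may heat differently from their ingredients.
4. Mark harvest-only records as provisional, since earlier overheating cannot be excluded.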